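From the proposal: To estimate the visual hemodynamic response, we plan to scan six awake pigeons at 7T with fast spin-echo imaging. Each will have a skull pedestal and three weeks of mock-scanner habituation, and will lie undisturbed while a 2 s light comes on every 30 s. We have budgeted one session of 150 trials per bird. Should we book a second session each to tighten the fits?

Colleague's review: Your budget counts every presentation as an observation, yet nothing encourages the subject to keep watching. Averaging reduces noise, but it cannot restore a response that was weak because the animal had lost interest. More of the same trials probably just give a more precise underestimate.

After three weeks of habituation, pigeons lying in the dark are likely to shut their eyes and nap. You could pay for twice the scanner time and still report too small an amplitude. The size of that loss is unknown, and excluding the naps could leave too few trials, so I cannot calculate a session number for this design.

Change the trials before buying more. Obtain approval to withhold water overnight, returning it after scanning. During each light, pump about 0.2 ml into a receptacle at the beak tip, and pump it out after 1 s. Require no response. Experience suggests that this keeps birds attentive, and drinking hardly moves a rigidly fixed head when the lower jaw is free.

Rewarded cues do recruit sensory and limbic areas. Deal with that by recording jaw movements, confining the fit to the entopallium, a primary visual region, and reporting the response as light plus water. Book one session of five 30-trial runs per bird, and reserve the first run for locating the region, which leaves 120 trials to fit. Decide on further bookings only after inspecting those fits and the drinking records.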